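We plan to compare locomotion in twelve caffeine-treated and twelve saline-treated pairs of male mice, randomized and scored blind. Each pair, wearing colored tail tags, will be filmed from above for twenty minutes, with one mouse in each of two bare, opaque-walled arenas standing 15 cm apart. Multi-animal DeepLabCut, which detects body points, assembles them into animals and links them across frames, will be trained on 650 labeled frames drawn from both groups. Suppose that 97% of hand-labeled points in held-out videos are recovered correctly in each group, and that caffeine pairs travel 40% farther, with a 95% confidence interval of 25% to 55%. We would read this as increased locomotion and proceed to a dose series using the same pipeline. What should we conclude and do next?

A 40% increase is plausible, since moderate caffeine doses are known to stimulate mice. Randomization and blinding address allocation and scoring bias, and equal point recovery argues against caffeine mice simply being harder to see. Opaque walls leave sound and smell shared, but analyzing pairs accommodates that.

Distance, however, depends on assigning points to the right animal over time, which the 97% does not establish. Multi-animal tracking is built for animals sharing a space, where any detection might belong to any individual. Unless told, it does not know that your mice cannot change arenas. Does it need to be told? Assembly and linking become ambiguous when bodies touch or overlap, so that a point fits either animal about equally well. Your mice are each alone in an arena, with at least 15 cm between them. That is longer than a mouse's body, and at an ordinary 30 frames per second even a dash at one meter per second covers only about 3 cm per frame. After a briefly missed detection, the correct continuation is still much the nearer one, whether or not the tail tag is visible. The bare arenas also offer nowhere to hide for long.

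To manufacture the effect, jumps across that gap would have to recur and fall mainly in the caffeine videos. The layout supplies no contacts to trigger them, and 97% correct recovery in each group gives no sign that caffeine degrades tracking. Similar small jitter in both groups would tend to dilute a percentage difference.

I would conclude that this dose of caffeine increased distance traveled over twenty minutes by about 40%, with a plausible range of 25% to 55%. Go ahead with the dose series using the same arenas and pipeline, randomized and scored blind as before.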